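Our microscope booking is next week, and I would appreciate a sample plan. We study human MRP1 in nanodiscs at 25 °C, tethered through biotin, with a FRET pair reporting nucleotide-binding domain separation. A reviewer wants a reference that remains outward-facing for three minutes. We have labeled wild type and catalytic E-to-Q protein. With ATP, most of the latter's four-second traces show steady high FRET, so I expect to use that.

Bring both proteins, because four seconds cannot demonstrate three-minute stability. The bovine mutant in detergent stays closed only around 30 seconds, no better than wild type, yet at that lifetime nearly nine in ten closed molecules would look steady in your traces. Your construct may differ, so measure it.

1. Give both proteins 5 mM Mg-ATP and saturating substrate, including during imaging. Split the wild type and add 1 mM orthovanadate to half. This second candidate needs hydrolysis to form and is not guaranteed to hold either.
2. Check fresh fields until closed occupancy stops rising, and record its value.
3. Use frames of 300 ms or longer, dimming the laser until the dyes survive beyond three minutes.
4. Report never-closing molecules, but leave them out of the dwell analysis.
5. Estimate k_bleach from permanent signal losses, treating reversible drops as openings, and compute 1/τ_closed = 1/τ_observed − k_bleach.

Use whichever trap clearly outlasts untreated wild type and exceeds 260 seconds, the lifetime that keeps half closed for three minutes. If neither qualifies, show the reviewer those lifetimes and use closed segments as your reference.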